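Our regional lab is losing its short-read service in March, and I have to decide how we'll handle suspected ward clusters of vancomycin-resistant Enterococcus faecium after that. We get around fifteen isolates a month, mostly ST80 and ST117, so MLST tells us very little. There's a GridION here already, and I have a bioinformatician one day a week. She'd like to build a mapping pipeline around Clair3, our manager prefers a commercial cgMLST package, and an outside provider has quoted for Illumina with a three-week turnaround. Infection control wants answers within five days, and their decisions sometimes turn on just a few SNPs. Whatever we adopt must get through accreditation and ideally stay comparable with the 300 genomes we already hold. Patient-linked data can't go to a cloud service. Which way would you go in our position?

I'd use the GridION with locally installed, nanopore-validated commercial cgMLST, adding a small Clair3 step for close pairs. The package is easier to accredit and maintain on one bioinformatics day a week, while mapping, with a close reference and recombination masked, resolves the few-SNP decisions. Clair3's --haploid_precise can drop real SNPs mislabelled as heterozygous, so run BCFtools too and recount both callers' sites in every isolate. Three-week Illumina is only useful for confirmation.

Run weekly at about 100× with sup basecalling and locked software versions. Before March, sequence 30 to 40 isolates on both platforms, including known ST80 and ST117 clusters, unrelated isolates and replicates, to check individual SNP calls in E. faecium and set thresholds and an indeterminate zone. Cross-check borderline clusters using polished assemblies.

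Before buying, trial the package on those isolates and your 300 genomes, since methylation errors can create false allele differences. If SNP validation runs late, launch with cgMLST to exclude clearly distant isolates and report closer matches as provisional.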